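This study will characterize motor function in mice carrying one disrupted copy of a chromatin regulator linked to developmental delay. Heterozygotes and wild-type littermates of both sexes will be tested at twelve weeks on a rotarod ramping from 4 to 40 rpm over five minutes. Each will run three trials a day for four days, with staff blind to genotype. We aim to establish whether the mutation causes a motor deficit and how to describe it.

**Rationale.** Mice that can no longer keep pace may cling and revolve with the rod, and genotypes can differ mainly from then on. Ending trials at the first revolution would erase that phenotype, whereas recording only falls could mislabel it as incoordination. How often lines behave this way is not established, so we will measure both phases in ours.

**Scoring.**

1. We will note the time of the first complete passive rotation, leaving the mouse in place and the timer running.
2. We will count every passive rotation from video.
3. Trials will end only at a fall or 300 seconds. Those reaching the limit or lacking rotations will be flagged.
4. Walking time will run to the first rotation, or to the trial's end if there is none. Remaining time will equal total time minus walking time, including any resumed stepping.

**Statistics.** All three times and the rotation count will be modeled by genotype and sex, with trial as a repeated measure. The genotype differences in mean walking and remaining time sum to the total difference, so we will present them together to locate the deficit. If remaining time contains many zeros, confidence intervals will come from resampling whole mice with all their trials.

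**Interpretation.** Shorter walking time will be read as consistent with impaired coordination. Earlier falls with similar walking and fewer rotations will suggest reduced ability or motivation to hold on. We will call walking unaffected only if its interval excludes a meaningful deficit, defined before unblinding. Learning will be judged separately from gains across trials.

**Further checks.** We will compare weights, because heavier mice may cling less well, and require grip strength or wire hang evidence before claiming weakness. If many trials reach the limit, we will add an 8 to 80 rpm ramp. If rotations are almost absent, fall latency will suffice. Should only fall times survive, with no video to rescore, any deficit will be reported as reduced rotarod performance, with coordination, grip and motivation unresolved.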